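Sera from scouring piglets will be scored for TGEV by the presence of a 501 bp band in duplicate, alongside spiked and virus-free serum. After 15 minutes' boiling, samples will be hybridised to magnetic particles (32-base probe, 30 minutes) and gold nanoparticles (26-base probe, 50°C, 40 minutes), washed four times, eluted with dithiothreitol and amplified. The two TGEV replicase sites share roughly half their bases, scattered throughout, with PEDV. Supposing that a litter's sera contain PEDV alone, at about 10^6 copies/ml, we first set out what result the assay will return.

The expected result is no 501 bp band in either duplicate, with a band from the spiked serum and none from the virus-free serum. Signal depends on a target strand linking a magnetic particle to a gold nanoparticle, so that the amplifiable oligonucleotide survives washing.

This reading would fail if PEDV RNA, coming from a related coronavirus, could form that link. It would need to bind both probes stably. At roughly 50% identity, however, there are about 16 mismatches against the capture probe and 13 against the gold probe. Because these are scattered, only short runs of paired bases can form, and such duplexes will not hold through hybridisation at 50°C and four washes. A load of 10^6 copies/ml does not compensate, since it is only about 2 femtomolar, far too dilute to drive such weak binding. Any stray capture at one site would also give no signal without binding at the other.

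The litter will therefore be scored as TGEV not detected, provided both controls behave. Discordant duplicates will be repeated, and a band in the virus-free serum will invalidate the run. Identifying PEDV as the cause of the scouring would require its own RT-PCR, preferably on faeces. The straightforward prediction holds: sera containing PEDV alone will test negative.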